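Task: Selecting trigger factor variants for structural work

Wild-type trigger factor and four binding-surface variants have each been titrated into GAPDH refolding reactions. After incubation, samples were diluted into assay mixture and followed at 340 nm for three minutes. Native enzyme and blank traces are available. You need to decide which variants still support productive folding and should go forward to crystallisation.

Most people would first rank the variants by initial rate. This can reward weak binding. A tighter binder may hold nearly native subunits and recapture them after dilution, postponing assembly and appearing to give poor folding. The distortion grows with chaperone concentration.

To correct this, rerun the highest concentration of each variant to establish how long acceleration lasts. It can exceed ten minutes. Start reading immediately at 10–15 second intervals, budget 30–60 minutes, and continue if the slope is still climbing. Hold enzyme amount and dilution constant, with enough substrate for the whole run.

Scan each trace with a window wide enough to smooth noise, and fit its steepest sustained linear region. Compare variants using 100 × (sample slope − blank slope)/(steepest native slope − blank slope). Mark values limited by substrate or product as lower bounds. Tabulate lag separately by extending each fit back to the starting absorbance.

Keep variants with high yields even if their lags are long. Variants may behave differently from wild type, so confirm that raising enzyme and chaperone together shortens the lag. A loss of yield that persists at large excess may have another cause.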